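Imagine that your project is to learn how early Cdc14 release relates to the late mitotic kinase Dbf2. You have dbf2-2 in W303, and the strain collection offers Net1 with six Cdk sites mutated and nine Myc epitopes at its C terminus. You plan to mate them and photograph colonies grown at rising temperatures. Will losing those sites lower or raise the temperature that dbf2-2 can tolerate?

Those colonies come from spores that inherit the substitutions, the tag and an assortment of parental variants, and growth reflects them all. Here that matters. Untagged net1-6cdk suppresses dbf2-2 in W303, but a brief report has the Myc-tagged version worsening it. We don't know whether the tag or an unseen strain difference is responsible. So build and sequence an allele with just the substitutions in W303, and cross that. Plate its double beside the single mutants and the tagged double in the same background. Then answer the question from the untagged strain.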